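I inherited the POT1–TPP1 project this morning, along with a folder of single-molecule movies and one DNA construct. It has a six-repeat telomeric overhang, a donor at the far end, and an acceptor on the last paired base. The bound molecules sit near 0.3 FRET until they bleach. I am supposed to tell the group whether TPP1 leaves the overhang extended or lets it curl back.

My first impulse is to gather more movies and call it extended. But more movies would all watch the same spot, while the tip might be visiting another. With a Förster radius near 5.4 nm, just 2 nm separates efficiencies of 0.4 and 0.9, so placement matters enormously. I'll keep the donor and run the original acceptor alongside ones set back four and eight base pairs, getting DNA-only and bound baselines for each. Then I'll score single traces for upward jumps. Flat traces today prove neither rigidity nor hidden looping.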